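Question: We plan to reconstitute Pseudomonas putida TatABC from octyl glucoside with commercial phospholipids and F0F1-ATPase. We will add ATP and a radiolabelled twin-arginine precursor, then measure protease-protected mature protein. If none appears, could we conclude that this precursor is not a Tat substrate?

Best answer: You are replacing a whole membrane with a short ingredient list. Interactions that rely on neighbouring molecules fade when those are omitted. In one antitrypsin variant, for example, a fucose sugar favours elastase binding only while the sugar chain keeps its tips, probably because it repositions them.

Your blank could likewise reject a real substrate. E. coli TatABC, phospholipids and F0F1 give essentially no transport without the glycolipid MPIase, which even extracts of active membranes undersupply. For Pseudomonas, that is only a suspicion.

To test it, fuse in liposomes carrying E. coli MPIase and diacylglycerol, each reaching 5% of final phospholipid, and compare with diacylglycerol alone. Include a known substrate, which must be transported before your negative means anything. Count protected precursor too, since the signal peptide may remain uncleaved.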